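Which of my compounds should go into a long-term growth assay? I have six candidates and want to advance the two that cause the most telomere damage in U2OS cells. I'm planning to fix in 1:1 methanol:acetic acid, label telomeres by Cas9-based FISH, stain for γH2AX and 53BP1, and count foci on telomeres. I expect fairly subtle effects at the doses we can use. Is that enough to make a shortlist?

**Best answer:** You could discard your best compound that way. With subtle damage, acid ahead of the antibodies wipes out almost every γH2AX focus in U2OS. Some 53BP1 will still show, which can falsely reassure you. My money is on histones being pulled out of the nucleus, with spoiled epitopes the less likely explanation.

Change the order. Give the cells 5 minutes in −20°C methanol, wash, block, and do your primaries and secondaries. Then give them 20 minutes in fresh 1:1 mixture at −20°C, wash, and start FISH. You don't need a crosslinker. Counts mostly hold, although contrast can sink to a third and γH2AX–53BP1 overlap will read roughly a quarter lower, so set thresholds on finished slides.

Not every lab sees the same thing. Try your antibodies on untreated cells and cells given 1 μM etoposide for 2 hours, running both orders next to plain methanol and recounting after FISH. If the stain-first counts hold up, screen all six under that one protocol and take the top two.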